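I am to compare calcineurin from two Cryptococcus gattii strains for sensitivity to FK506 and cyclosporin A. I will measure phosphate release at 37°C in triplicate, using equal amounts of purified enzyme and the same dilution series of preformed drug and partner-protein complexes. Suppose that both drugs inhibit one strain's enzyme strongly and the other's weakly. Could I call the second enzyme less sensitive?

Two weak responses make me pause, since tests with a common hurdle can stumble together. I think of eye scans, where altered polarization puts one false hole into every viewing plane. In living tolerant cells, both these drugs can understate the harm of losing calcineurin, probably because too little inhibitory complex forms inside.

For that to happen, though, the strain must control the supply of complex, through entry, efflux or partner abundance. My tubes contain no cells. I provide the complexes myself, identically for both enzymes, so none of those differences can operate.

I can take the ordinary reading. I will normalise each series to its uninhibited activity, fit the curves, and, if they separate as supposed, report that the second enzyme is less sensitive to these complexes.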